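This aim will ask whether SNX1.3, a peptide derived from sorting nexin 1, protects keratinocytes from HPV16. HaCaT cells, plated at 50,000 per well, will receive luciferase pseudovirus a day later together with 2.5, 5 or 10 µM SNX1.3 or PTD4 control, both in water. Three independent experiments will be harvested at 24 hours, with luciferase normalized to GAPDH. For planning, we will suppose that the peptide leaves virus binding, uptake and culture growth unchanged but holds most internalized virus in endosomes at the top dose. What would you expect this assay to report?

Following a particle, I see it bind a HaCaT cell and enter over several hours. To produce light, its DNA must leave the endosomal pathway for the Golgi, reach the nucleus during mitosis and be transcribed. A particle held in an endosome contributes nothing, because it carries the luciferase gene and needs the cell to express it.

Could the signal fall simply because the peptide kills cells or stops division? That would matter, since GAPDH corrects for cell quantity but not for missed mitoses. However, a severalfold fall would require substantial arrest, and growth is stipulated to be unchanged, so I can set this aside.

I also wonder whether 24 hours is long enough. These cells divide roughly daily and should still be subconfluent, so a useful fraction of controls will have taken up virus, divided and expressed luciferase. The signal will be early but should be measurable.

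I expect luciferase relative to GAPDH to fall strongly at 10 µM SNX1.3 compared with PTD4, with GAPDH unchanged and probably smaller reductions at lower doses. If roughly 80–90% of normally productive virus is retained, about 10–20% of the control signal should remain. That would correctly report protection at 24 hours, without itself locating the block.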